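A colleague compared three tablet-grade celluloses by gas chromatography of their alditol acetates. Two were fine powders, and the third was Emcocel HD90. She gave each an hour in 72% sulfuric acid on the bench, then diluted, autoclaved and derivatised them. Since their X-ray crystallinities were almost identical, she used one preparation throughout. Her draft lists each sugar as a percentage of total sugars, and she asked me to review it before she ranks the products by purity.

I would repeat the HD90 preparation before ranking anything. This coarse, agglomerated grade can remain partly undissolved after a one-hour swell, probably because acid enters it slowly. Matching crystallinity offers no assurance. Cellulose left in the solid never reaches derivatisation, so glucose reads low and the hemicellulose share reads high. Dividing by total sugars conceals the loss.

She should ball-mill and dry the powder, weigh about 5 mg in triplicate, and wet each portion with 50 µL of 72% (w/w) acid. After four hours at room temperature, she should add 1.45 mL of water, autoclave for an hour at 121 °C with sugar recovery standards, and centrifuge to look for a pellet. The recovery-corrected anhydro sugars should then be totalled against the weighed dry mass.

Support for four hours is thin, so I would also run one-hour tubes and an easily hydrolysed control. More glucose with steady xylose and mannose would show that the hour was inadequate. Several percent may still be missing, and her table should say so.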